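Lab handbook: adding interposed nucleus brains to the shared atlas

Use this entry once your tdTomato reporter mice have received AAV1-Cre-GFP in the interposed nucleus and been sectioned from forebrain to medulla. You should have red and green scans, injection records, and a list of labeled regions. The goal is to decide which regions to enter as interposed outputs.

The natural first move is to accept any brain with a contained injection spot. That misses parabrachial infection, which probably arises through flow along the superior cerebellar peduncle and adds false targets.

1. Trace the peduncle forward through the entire ipsilateral parabrachial nucleus, including its external lateral part. Check adjacent cerebellar, vestibular, and cochlear nuclei too, since infected neighbors label their own outputs.
2. Compare parabrachial nuclear GFP with the core and ventrolateral thalamus at equal exposure. Core-like intensity suggests infection, whereas red signal could be transsynaptic.
3. Look for reuniens cells and dense ipsilateral central or basomedial amygdala fibers, because parabrachial neurons project there.
4. Reject brains with substantial parabrachial infection or strong output labeling. Evidence is sparse and no threshold is validated, so log trace infection and see whether unexpected targets follow it.
5. Enter established targets. Hold parabrachial targets lacking known interposed input as unresolved until retrograde tracing confirms them, because leakage can repeat across animals.
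6. Flag stray cortical, striatal, or area postrema cells, which may have other sources.
7. Keep replacement injections small and dorsal to limit spread, though this may miss real targets.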